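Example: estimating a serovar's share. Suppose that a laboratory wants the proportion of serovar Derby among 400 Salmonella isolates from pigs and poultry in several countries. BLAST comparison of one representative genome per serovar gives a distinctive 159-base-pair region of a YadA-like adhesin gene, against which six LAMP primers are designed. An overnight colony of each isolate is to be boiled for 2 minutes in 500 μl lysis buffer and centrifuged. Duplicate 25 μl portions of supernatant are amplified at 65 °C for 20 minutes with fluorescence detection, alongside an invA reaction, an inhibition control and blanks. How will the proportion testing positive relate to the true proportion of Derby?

The handling steps offer little room for bias. Boiling releases DNA and inactivates most nucleases, and a colony supplies vastly more template than LAMP needs. Lysis buffer carried over in 25 μl could chelate magnesium or impair the polymerase, but the invA reaction and inhibition control would expose this. Centrifugation removes debris while leaving ample DNA in solution, and blanks monitor amplicon contamination.

The larger risk is that one genome does not represent Derby. A serovar is defined by its O and H antigens, which an adhesin gene need not track. Derby is polyphyletic, with ST39 and ST40 associated mainly with pigs and the distant ST71 with poultry. A marker chosen for its absence from other serovars may well be absent or divergent in another Derby lineage. Such isolates would give clean negatives with every control passing. This collection probably spans those lineages, and if a missed one made up 30% of Derby, a true share of 20% would read as 14%.

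The positive proportion will therefore probably underestimate Derby, most likely in poultry if the reference is a pig strain, and could create a false host difference. The shortfall depends on the lineage mix. The target should first be checked across Derby sequence types, lineage-specific targets added as needed, and a sample of negatives from each host serotyped or sequenced.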